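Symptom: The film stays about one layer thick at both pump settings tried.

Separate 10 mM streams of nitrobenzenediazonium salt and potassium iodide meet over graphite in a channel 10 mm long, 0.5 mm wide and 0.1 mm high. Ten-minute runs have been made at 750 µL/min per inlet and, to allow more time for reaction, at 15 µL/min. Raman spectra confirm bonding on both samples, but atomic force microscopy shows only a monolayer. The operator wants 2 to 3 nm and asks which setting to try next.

Likely cause: The two settings lie on opposite sides of the best flow. Very fast flow allows little mixing or reaction. Slow flow allows iodine, a byproduct of radical generation, to accumulate, and iodine traps aryl radicals with a rate constant near 10¹⁰ M⁻¹ s⁻¹. Either extreme can leave a monolayer, so slowing further is unlikely to help.

Remedy:

1. Divide channel volume by the combined flow to get mean residence time. This channel holds 0.5 µL, so the settings tried correspond to 0.02 and 1 second.

2. Move to about 0.2 seconds, which is 75 µL/min per inlet. This is the most important change. Also run 40 and 150 µL/min for the same duration, and extend the range if an end setting wins. If you cannot test both sides, keep the best flow you have measured.

3. Compare heights at one fixed channel position, with the microscope set to resolve 1 nm steps. Scratch to bare graphite if holes are scarce. Match the position across the channel too, because the iodide side is usually thinner. Do not rank thickness by Raman D/G ratio, which reports bonds to the graphite.

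4. Measure from inlet to outlet. A rise followed by a decline is consistent with iodine trapping and warns against a lower flow.

5. Hold the best flow and lengthen the run. This delivers more radicals at the same solution composition. Expect the first layer within a minute, but allow a couple of hours to approach 3 nm.

If freedom from holes matters more than height, try about one second of residence for an hour instead.

Limits: Evidence at slow flow is sparse, and the role of iodine is inferred from kinetics and modelling. Geometry and concentration can move the optimum, so rely on your own comparison in step 2.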